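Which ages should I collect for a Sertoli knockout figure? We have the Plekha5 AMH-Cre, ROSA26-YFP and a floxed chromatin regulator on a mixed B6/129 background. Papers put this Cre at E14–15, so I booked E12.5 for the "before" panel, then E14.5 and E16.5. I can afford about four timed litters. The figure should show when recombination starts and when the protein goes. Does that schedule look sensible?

Move it earlier. Published dates only show that recombination had happened by then. This line can label essentially all Sertoli cells by E12.5, with protein disappearing about a day later, so your "before" panel may already be recombined. Stain E12.5 first. If YFP labeling is complete, collect E11.5 (sex by PCR) and E13.5, adding E14.5 if protein persists. Score YFP and protein loss separately, reporting each as an interval. If E11.5 is fully labeled too, write "by E11.5." Other labs' results are mixed, so verify the timing in your colony.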